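Anyone counting root bacteria might suppose that more washing gives a truer count. For clumping Bacillus strains, however, rinsing strips away much of the biofilm being measured, and further rinses can only deepen the underestimate of these strong colonizers.

Stricter data cleaning can backfire as well. Surveys of food bacteria that target the gene gyrB also pick up its relative parE, which provides most reads for many species. Rejecting those reads undercounts them. Each purification sacrifices real signal.

**Worked case**

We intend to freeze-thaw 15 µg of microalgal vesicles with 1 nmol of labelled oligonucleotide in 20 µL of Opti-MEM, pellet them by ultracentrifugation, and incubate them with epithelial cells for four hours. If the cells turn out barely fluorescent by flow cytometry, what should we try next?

When a weak reading follows a step that discards material, the target may have been discarded too. Here the spin replaces the rinse or filter, and could make effective vesicles seem inert. A longer incubation would not bring them back.

One ultracentrifugation can cost a 15 µg mammalian vesicle prep almost all its loaded signal, probably through poor recovery. For algal vesicles this is a suspicion, which comparing capture-bead fluorescence before and after spinning should settle.

Meanwhile, repeat without the spin, adding the whole mixture to cells in a final 250 µL. Because unloaded oligo now remains, run vesicle-free wells at the same 4 µM and count only the signal above theirs.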